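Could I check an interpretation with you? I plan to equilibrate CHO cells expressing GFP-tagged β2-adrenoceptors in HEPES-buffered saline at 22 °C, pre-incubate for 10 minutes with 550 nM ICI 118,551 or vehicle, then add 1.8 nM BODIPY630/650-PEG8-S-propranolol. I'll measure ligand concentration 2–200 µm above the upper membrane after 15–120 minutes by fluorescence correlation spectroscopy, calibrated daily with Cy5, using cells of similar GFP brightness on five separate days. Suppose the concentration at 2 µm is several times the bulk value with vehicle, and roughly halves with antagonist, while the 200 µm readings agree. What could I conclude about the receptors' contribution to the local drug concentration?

FCS counts fluorescent molecules in a tiny volume, and ICI 118,551, at hundreds of times its roughly nanomolar Kd, should keep your ligand off nearly all the receptors. Could that excess also change membrane partitioning? Even allowing a rough thousandfold accumulation, 550 nM gives only about one antagonist per couple of thousand lipids, too little to alter the bilayer appreciably or crowd out ligand. The matching 200 µm readings also argue against quenching or a changed bulk concentration.

So I'd conclude that receptor binding raises the drug concentration near the cell, accounting for roughly half of what you measure at 2 µm. The remaining excess over bulk probably reflects receptor-independent membrane interactions.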